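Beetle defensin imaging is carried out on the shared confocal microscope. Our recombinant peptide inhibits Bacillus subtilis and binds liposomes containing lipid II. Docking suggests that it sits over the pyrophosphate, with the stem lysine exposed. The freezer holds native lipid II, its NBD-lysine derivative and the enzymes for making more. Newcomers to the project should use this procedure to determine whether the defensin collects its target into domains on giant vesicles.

1. Make a tail-labelled probe before using the freezer derivative. An apparently exposed lysine does not show that the stem is free in a bilayer, and dye there can make a clustering defensin look inactive.
2. Phosphorylate omega-azido undecaprenol, then supply MraY, MurG, UDP-MurNAc-pentapeptide and UDP-GlcNAc. Click on NBD-alkyne and purify over DEAE cellulose. The pyrophosphate, sugars and stem thus remain available for recognition.
3. Electroform DOPC with 0.4 mol% product in 300 mM sucrose. Transfer into defensin in 300 mM glucose on BSA-coated slides, where the vesicles will settle. Excite at 488 nm and seek domains missing from buffer controls.
4. Run the lysine derivative in parallel, since evidence about dye placement is still sparse. Domains seen only with the tail probe suggest interference. Showing that the lysine derivative binds is insufficient, as assembly could still fail.
5. Finish without dye, because either label could perturb the system. Scan defensin-treated supported bilayers by atomic force microscopy, comparing 1 mol% native lipid II with none.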